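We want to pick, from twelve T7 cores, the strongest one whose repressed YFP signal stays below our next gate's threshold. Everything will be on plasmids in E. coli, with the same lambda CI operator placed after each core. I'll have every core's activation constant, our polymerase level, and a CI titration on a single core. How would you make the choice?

Normally you would extrapolate a competitive-binding fit, but it wrongly promises that enough CI silences any core to background. Repressed T7 promoters keep leaking, increasingly so with drive x, the polymerase level divided by the activation constant. Add δx outside the binding fraction, and fit δ for your CI and operator arrangement. Measure background β without polymerase. The predicted floor is β + δx, so a strong core can exceed your threshold however much CI you supply. Check that floor on a very different core. If it matches, choose the strongest core predicted to stay below threshold. Otherwise, measure each candidate.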